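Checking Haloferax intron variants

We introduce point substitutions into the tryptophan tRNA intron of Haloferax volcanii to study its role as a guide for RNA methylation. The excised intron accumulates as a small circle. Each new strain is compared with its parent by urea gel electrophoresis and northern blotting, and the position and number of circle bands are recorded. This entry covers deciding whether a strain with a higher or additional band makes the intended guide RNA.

1. Record the pattern without assigning a cause. Urea does not always unfold a circle, so a high band need not be longer, and two bands need not mean two cleavage sites.

2. Predict the variant circle from the parental boundaries. Substitutions preserve its length but may alter its fold.

3. Reverse transcribe RNA from both strains and amplify with outward-pointing intron primers. These capture the junction, and products repeating at intervals of the intron's length support circularity.

4. Sequence several clones per strain and align them to that strain's gene. This is the deciding test, because a changed boundary appears as added exon or missing intron sequence. Individual clones help expose products that a mixed trace would mask.

5. If the junctions match, note that no boundary change was found, and treat conformation or modification as the likeliest, unconfirmed causes. Raise altered cleavage only when the reads differ at the boundaries.

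6. Repeat for every shifted strain. The evidence for shifts with unchanged junctions is slim and comes from outside archaea, so your own sequences must settle each case.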